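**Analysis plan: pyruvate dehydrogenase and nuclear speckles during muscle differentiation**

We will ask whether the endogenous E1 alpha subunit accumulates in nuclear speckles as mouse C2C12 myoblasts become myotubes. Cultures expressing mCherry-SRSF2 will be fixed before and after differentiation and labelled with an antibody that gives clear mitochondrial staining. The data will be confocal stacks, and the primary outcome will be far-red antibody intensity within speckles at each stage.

Negative results will count only if this antibody detects tagged subunit inside speckles. Staining elsewhere, or against mCherry, cannot exclude locally masked epitopes. Because evidence on such failures is scant, we will check directly.

At each stage, identically stained cultures will express a GFP fusion retaining the epitopes but lacking the mitochondrial presequence. For GFP-positive speckles, we will calculate background-corrected speckle/nucleoplasm ratios in green and far-red. Concordant enrichment permits reporting endogenous negatives as "no detectable enrichment". GFP-only enrichment despite stained diffuse fusion, or no fusion entry, makes them "undetermined".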